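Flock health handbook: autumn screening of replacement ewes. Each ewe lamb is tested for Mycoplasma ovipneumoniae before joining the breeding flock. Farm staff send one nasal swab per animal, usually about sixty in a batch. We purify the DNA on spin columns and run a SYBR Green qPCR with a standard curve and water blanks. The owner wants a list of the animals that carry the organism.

Nasal extracts can inhibit qPCR enough to erase positives, even after column purification.

1. Run every extract undiluted and at 1:10, because relieving inhibition can reveal several times more positives.
2. Accept either well with the correct melt peak, since dilution can lose weak targets.
3. Request nasopharyngeal swabs, which give more target, less background DNA and less inhibition. Even diluted nasal extracts can miss most carriers.
4. Check locally, because evidence is limited. If dilution rescues nothing and adds about 3.3 cycles, use undiluted DNA.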